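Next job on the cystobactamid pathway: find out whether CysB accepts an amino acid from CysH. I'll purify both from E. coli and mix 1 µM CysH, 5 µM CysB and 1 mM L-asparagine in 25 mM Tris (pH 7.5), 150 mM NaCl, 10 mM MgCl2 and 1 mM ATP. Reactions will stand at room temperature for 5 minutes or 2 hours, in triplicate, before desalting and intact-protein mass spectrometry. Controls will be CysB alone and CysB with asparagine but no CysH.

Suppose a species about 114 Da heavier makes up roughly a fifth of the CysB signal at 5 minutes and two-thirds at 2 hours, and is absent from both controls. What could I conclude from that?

Let's begin with the mass. Asparagine is 132 Da, and attaching it with loss of water adds 114 Da, so we have the right shift for one covalently bound residue. Free asparagine merely sticking through desalting would add 132 Da and should also appear without CysH. Our adduct needs CysH and grows with time.

Now we count molecules. If loaded and unloaded CysB ionise similarly, which is reasonable for so small a change, we have roughly 1 µM product at 5 minutes and 3.3 µM at 2 hours. With only 1 µM CysH, that implies about three turnovers, so material already bound to purified CysH can't account for it all.

Could the pH be holding transfer back? It may affect both the rate and the hydrolysis of the linkage, but 7.5 is an ordinary working pH for these enzymes, and we have loaded most of the CysB. A suboptimal pH could lower the yield, but it wouldn't create a CysH-dependent adduct. It would matter only if we treated two-thirds as an intrinsic limit, which two time points can't establish anyway.

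We might also wonder whether CysH releases asparaginyl adenylate that acylates CysB in solution. A few micromolar of such a short-lived intermediate would have to favour CysB over water and 25 mM Tris, so nonspecific labelling is unlikely to give this much of a single adduct. A CysH mutant lacking the phosphopantetheine attachment serine would test the exact route.

We can conclude that CysB accepts an asparagine-derived residue in a CysH-dependent reaction, most plausibly by transfer from the CysH carrier domain, with CysH acting catalytically. The mass alone doesn't locate the attachment site or distinguish asparagine from an isomer such as isoasparagine, but it does answer our question with a yes.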